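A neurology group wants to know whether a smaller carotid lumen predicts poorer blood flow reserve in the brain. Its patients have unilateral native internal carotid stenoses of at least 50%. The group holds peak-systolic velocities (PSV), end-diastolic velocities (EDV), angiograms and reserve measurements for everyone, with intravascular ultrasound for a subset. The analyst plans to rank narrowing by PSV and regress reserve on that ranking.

The final regression needs a measure of area, so begin with how area becomes a recorded velocity.

1. Mean jet velocity equals flow divided by area, A. At comparable flows, velocity therefore rises with 1/A.

2. Viscous resistance grows with lesion length, L, which suggests that longer lesions should have slower jets. Patients show the reverse from about 7 mm onward. The mechanism is unproven, so this step rests on observation.

3. A simple form combining both dependences is velocity = slope × L/A + intercept. With velocities in m/s, L in mm and A in mm², the empirical versions are PSV = 0.31 × L/A + 2.02 and EDV = 0.12 × L/A + 0.63.

4. Ranking by PSV thus tends to rank L/A. A 5 mm² lumen predicts about 2.6 m/s at 10 mm long and 3.3 m/s at 20 mm. The planned analysis would mistake that length difference for tighter narrowing.

5. Solving for area gives A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63). Insert the highest velocities and the total length of narrowing from its longest diastolic view. Investigate marked disagreement between the answers.

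6. The denominators must be positive, and small ones magnify error. Expect to lose a quarter or more of lesions, and report those exclusions. Reject areas above the normal distal lumen, flag lengths below about 7 mm, and set aside heavy calcification and near-occlusion.

7. Because the relation has not held consistently across laboratories, refit it and retest the cutoff using intravascular areas and angiographic lengths. In held-out patients, confirm that it outperforms velocity alone and leaves no error trend with length.

Only then regress reserve on estimated area. Inverting a noisy fit can exaggerate differences, so repeat the analysis in the subset with directly measured areas.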